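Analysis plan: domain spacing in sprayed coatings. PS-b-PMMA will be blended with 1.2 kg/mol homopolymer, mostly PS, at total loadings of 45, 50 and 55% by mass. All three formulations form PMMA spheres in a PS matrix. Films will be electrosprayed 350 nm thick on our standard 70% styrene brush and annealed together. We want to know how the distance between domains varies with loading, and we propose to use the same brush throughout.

The standard brush will be used for all three formulations. Brush choice needs extra care when a film rich in very short homopolymer forms cylinders or lamellae, because rules drawn from neat copolymer can then predict the wrong orientation. These formulations form spheres. A sphere has no axis to stand up or lay down, so there is no domain orientation for which to retune the brush.

The analysis will proceed in the ordinary way.

1. We will prepare replicate films at each loading, keeping thickness and thermal history constant.
2. We will record grazing-incidence X-ray scattering and fit the position, q, of the first in-plane peak.
3. We will calculate the corresponding spacing as d = 2π/q, converting it to a center-to-center distance only where the packing is identified.
4. We will cross-check that distance against SEM images.

Spacing will be reported against homopolymer fraction, with uncertainty taken from the variation between films. All substrates can be grafted in one batch with the 70% styrene brush.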